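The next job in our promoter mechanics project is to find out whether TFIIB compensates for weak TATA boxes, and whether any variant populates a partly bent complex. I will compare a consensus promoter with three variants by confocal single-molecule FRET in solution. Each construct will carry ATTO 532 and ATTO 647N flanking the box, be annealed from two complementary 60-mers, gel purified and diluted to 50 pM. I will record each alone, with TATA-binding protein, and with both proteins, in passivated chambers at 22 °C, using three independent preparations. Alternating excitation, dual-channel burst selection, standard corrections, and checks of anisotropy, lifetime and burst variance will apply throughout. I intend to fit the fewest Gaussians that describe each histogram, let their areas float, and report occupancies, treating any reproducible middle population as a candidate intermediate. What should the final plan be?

My dyes are also bulky groups beside a protein binding site. ATTO 647N is hydrophobic, and TFIIB contacts DNA on both sides of the box, so it could trap a dye or alter its brightness and create a middle population without any new bend. That should show in the anisotropies or lifetimes, which I am already measuring in every condition. The labels might also weaken binding somewhat, but all four constructs carry them, so the comparison should largely survive.

Acceptor bleaching or blinking during a transit would smear bursts towards lower FRET, which alternating excitation and dual-channel selection deal with. Leftover strands could fold on themselves, but gel purification should remove them, and a 60-mer duplex will not appreciably melt in binding buffer at 22 °C. Coincident molecules will be rare at 50 pM.

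TATA-binding protein also dimerises and sticks to surfaces, so a loss of active protein could pass for a weak box. Passivation limits that, and erratic losses would show across three preparations, including in the consensus. It can bind in either orientation too, although I would expect similar bends both ways. TFIIB alone binds DNA weakly and is unlikely to produce a bent population, so I see little need for another condition.

The fit could mistake averaging for a state, but exchange within a burst should raise the burst variance, and these complexes usually last far longer than a millisecond transit. Much faster flexing could escape detection, which is why a reproducible middle peak earns only the name of candidate.

I will run the plan unchanged. Compensation will mean that TFIIB brings a variant's bent occupancy closer to the consensus by more than the scatter between preparations, and a middle population that passes the existing checks will be reported as a candidate intermediate.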